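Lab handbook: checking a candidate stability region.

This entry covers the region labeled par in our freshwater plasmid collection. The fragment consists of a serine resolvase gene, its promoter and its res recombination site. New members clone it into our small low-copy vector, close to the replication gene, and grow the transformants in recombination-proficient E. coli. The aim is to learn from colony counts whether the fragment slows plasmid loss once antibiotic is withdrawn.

Use ordinary direct cloning and a serial passage assay for this fragment.

1. Check what the insert encodes, because the name par covers different mechanisms. A type IA cassette makes a ParB that spreads from parS and can silence nearby vector genes. Such an insert warrants a lac operator on each side and lacIq on the backbone, so that LacI confines ParB. This fragment encodes only a resolvase, which acts at res to separate plasmid multimers. With no spreading protein, it needs neither addition.
2. Insert the whole fragment at the usual cloning site and verify it by sequencing. The enzyme needs both its promoter and its target site to do its job.
3. Confirm that the empty vector disappears quickly from the same strain. A vector that is already stable leaves no room to see improvement.
4. Start three independent cultures of each plasmid with antibiotic. Separate starting colonies reveal variation between cultures, while selection ensures that nearly all cells begin with the plasmid.
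5. Wash the cells and plate a sample on nonselective agar. This supplies the generation 0 value against which later loss is judged.
6. Dilute 1:1,000 into antibiotic-free broth and regrow to the same density, four times in all. Each cycle gives about ten doublings, so plate after the second and fourth cycles for generations 20 and 40.
7. Replica plate the colonies onto selective agar. Divide the number that grow by the total transferred to obtain retention. Starting from nonselective plates ensures that cells without the plasmid are counted. If you score a color reporter instead, check it against the replicas first.
8. Compare the two plasmids at each time, showing all three cultures. Consistently higher retention with the fragment means that it stabilizes the vector. Similar loss means that it gives no detectable benefit under these conditions. Repeat both arms in any new host, since loss rates vary.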